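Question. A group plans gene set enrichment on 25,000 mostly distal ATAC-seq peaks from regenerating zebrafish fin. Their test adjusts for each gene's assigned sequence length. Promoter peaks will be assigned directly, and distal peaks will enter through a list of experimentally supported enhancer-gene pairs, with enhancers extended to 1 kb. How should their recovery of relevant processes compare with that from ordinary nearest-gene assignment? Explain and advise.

Model answer. Genes with large territories collect peaks by chance, but the length adjustment covers this.

The weak point is that admission to the test depends on prior documentation. Where documentation is patchy, many true cases go uncounted, and patterns spread over many cases become harder to detect.

Every fin enhancer missing from the list will contribute nothing. Recovery will therefore probably be no better than with nearest genes, and may be worse, making real regeneration processes seem uninvolved. This expectation comes from human data and needs testing in fish.

The group should retain unlinked distal peaks and assign them to the nearest start site, using supported pairs wherever they exist. In human analyses, that completed coverage is what lets links outperform proximity. They should also leave enhancers at their published widths, because extension is, empirically, much more often harmful than useful in human maps. As a check, they can score each variant on peaks from several well-annotated zebrafish factors, taking each factor's GO terms as positives. If the advice transfers, the unextended map with a nearest-gene fallback should give the highest F1.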